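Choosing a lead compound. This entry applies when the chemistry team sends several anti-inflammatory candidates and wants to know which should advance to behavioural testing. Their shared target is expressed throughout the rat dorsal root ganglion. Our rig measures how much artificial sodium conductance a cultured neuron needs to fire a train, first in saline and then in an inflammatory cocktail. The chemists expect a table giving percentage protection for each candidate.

1. Patch neurons above 30 µm that fire transiently and convert with added conductance. Percentage protection needs a substantial vehicle shift as its denominator. These cells lose roughly half their threshold, whereas small putative nociceptors start near repetitive firing and shift so little that a ranking would mostly reflect noise.
2. Run vehicle and mediator-free pilots. The size preference rests on few cells, so confirm that the shift exceeds drift.
3. Return to −65 mV in each condition, because mediators depolarise cells. Using two-second steps, recheck rheobase as you raise conductance until it evokes more than three spikes. A fixed stimulus would measure something else.
4. Divide that conductance by capacitance and calculate Δ = before − during. Score cells that fire repetitively unaided as zero and keep them, since they have shifted as far as possible. Log ratios cannot accommodate them.
5. Report protection as 100 × (1 − mean drug Δ/mean vehicle Δ), with confidence intervals, accounting for baseline differences.
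6. Budget 16 × (SD/d)² cells per group, where d is the difference in Δ worth detecting. Separating two active candidates takes more cells than detecting complete block.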